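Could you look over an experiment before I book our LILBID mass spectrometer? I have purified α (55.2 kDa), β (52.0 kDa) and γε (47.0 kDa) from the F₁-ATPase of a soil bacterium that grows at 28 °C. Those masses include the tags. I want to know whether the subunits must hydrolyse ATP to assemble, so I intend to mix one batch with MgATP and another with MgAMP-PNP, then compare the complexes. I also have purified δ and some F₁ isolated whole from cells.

Widen the comparison, because those two tubes could mislead you. AMP-PNP can yield nothing beyond α₂β₂γε in an enzyme that forms full rings with ADP or ATPγS. Adding the third αβ pair seems especially sensitive to what occupies the nucleotide site, so you could mistake an effect of the analogue for a need for hydrolysis.

1. Prepare five mixtures, with ATP, ADP, ATPγS, AMP-PNP or no nucleotide. Incubate α, β and γε at 3:3:1 with 2 mM nucleotide and 2 mM MgCl₂ for one hour at 4 °C.

2. Calculate M(n) = 47.0 + n(55.2 + 52.0). One, two and three pairs give 154.2, 261.4 and 368.6 kDa. Mark M/z for charges one to five, both with and without ε, which detaches easily.

3. Measure with gentle desorption in ammonium acetate containing magnesium and the matching nucleotide. Diluting these additives sharpens peaks but breaks up the complexes.

4. Identify the largest complex in each tube. Plentiful αβ dimers do not prove that rings formed, and a missing 368.6 kDa species counts only if ATP gives it at identical settings.

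5. Check any absence by size-exclusion chromatography, since weak complexes may survive a column yet vanish from spectra. Also add δ, which appears to bind only finished rings.

6. Compare ATPase activity with your cell-derived F₁. Even with the right mass, reconstituted material may be a hundredfold less active or worse, although partial assembly makes that comparison rough.

If ADP gives full rings, assembly does not need ATP hydrolysis, whatever happens with AMP-PNP. If AMP-PNP stops at 261.4 kDa, the spectrum alone cannot tell you whether the ring never closed or fell apart.

The evidence for this effect is narrow and results from other labs are mixed, so let your five tubes show whether it applies to your enzyme.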